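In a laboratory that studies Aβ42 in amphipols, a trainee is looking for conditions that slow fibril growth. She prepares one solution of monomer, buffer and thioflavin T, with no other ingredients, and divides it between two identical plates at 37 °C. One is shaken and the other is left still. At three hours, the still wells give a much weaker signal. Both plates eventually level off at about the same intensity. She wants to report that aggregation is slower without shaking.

Question 1. Under what circumstances would a weak signal be poor evidence that few fibrils have formed?

It is poor evidence when an additive might bind the fibrils and restrict the dye's access. For example, monomeric Aβ42 can assemble into abundant fibrils in non-ionic amphipol while fluorescence scarcely increases. Coating by the polymer is a possible but unproven explanation. In that setting, one would compare samples of equal age, with and without additive, by negative-stain electron microscopy before claiming inhibition. Agreement among replicates would not help, because all would carry the same bias.

Question 2. Does that concern apply to her plates?

It does not, because both were filled from a single solution of peptide, buffer and dye. The laboratory's amphipols never entered this experiment, so there is no additive to conceal fibrils. The matching final intensities are also consistent with a similar dye response in both plates. She can take the later rise as later fibril formation, without adding microscopy to look for masked fibrils.

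Question 3. How should she analyze and report the data?

She should first subtract the signal of buffer with dye and confirm that each trace has a clear baseline and plateau. Next, she should normalize each well as (F − baseline) / (plateau − baseline), where F is the corrected fluorescence at a given time. The time at which this value crosses 0.5 is the half-time. She should then calculate the mean and spread of the half-times for each plate and divide the still mean by the shaken mean to express the delay. Repeating the run with a fresh peptide preparation will show how reproducible it is. If the still wells consistently have longer half-times, she can report that fibrils form more slowly without shaking under her conditions.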